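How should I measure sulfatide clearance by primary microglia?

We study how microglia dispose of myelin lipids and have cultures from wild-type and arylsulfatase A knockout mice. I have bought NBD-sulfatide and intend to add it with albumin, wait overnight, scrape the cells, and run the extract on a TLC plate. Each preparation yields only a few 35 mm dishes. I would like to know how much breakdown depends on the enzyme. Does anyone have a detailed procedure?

Best answer: Make two changes. Load with FuGENE HD, and analyze the chase medium. Albumin is an inefficient carrier for sulfatide, whereas a cationic transfection reagent can deliver it, probably by complexing its negative charge just as with DNA. The fluorescent products are then mostly exported, so scraped cells alone will understate breakdown.

For each subconfluent dish, do the following.

1. Dry down 5 nmol NBD-sulfatide and redissolve it in 1.5 µL methanol.
2. Mix in 1.5 µL FuGENE HD. Stick with this reagent, since others can give poorer uptake or survival.
3. Add the mixture to cells in phenol red-free medium and leave for 6 hours at 37 °C.
4. Wash, supply fresh medium, and collect it 18 hours later.
5. Run that medium through a conditioned C18 column. Wash with 4 mM hydrochloric acid, elute with chloroform/methanol (1:1), and evaporate.
6. Redissolve and spot beside NBD-labeled sulfatide, galactosylceramide and fatty acid. Develop in chloroform/methanol/acetic acid (190:9:1).
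7. Scan near 473 nm excitation and 537 nm emission. Roughly 10 fmol per band is detectable.

Read the bands separately. Microglia lacking arylsulfatase A can still release labeled fatty acid, apparently by deacylating sulfatide directly. Look for galactosylceramide and compare with your knockout before attributing turnover to the enzyme.

Microglia do load this way, but the roughly three- to fourfold advantage over albumin rests on limited evidence from another cell type. Spend a few dishes comparing carriers for viability and cell-associated NBD-sulfatide per milligram of protein. Use that pilot to settle serum content, complexing time and reagent ratio, whose best values are unknown.

Finally, check under the microscope that label reaches perinuclear vesicles, because extracts include lipid stuck to the surface. Some can reach the Golgi within about four hours, so do not count all internal label as lysosomal.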